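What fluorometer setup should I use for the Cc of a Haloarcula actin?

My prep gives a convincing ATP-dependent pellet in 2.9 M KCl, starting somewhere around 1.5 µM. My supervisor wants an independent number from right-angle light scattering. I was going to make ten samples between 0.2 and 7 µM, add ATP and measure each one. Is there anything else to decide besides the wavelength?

Use 315 nm, but the bigger decision is whether to add PEG. Your pellet does not guarantee an optical signal, and all ten samples could look like buffer. PEG can make this kind of actin detectable, probably through bundling.

Before committing the prep, mix 7 µM protein and 3 mM MgATP with either no PEG or 17.6% PEG 8000. Make ADP and no-protein versions too. You want a rise specific to ATP, with no crystals, since PEG lowers KCl solubility. The percentage has only one protein behind it, so change it as needed, or skip it if the plain sample works.

Next, leave your ten reactions in tubes at 37 °C for three hours. Measure them, then revisit a few to check that they have leveled off. After subtracting PEG blanks, fit intensity = baseline + slope·max(0, total protein − Cc).

The answer should be near the x-intercept of pelleted versus total protein without PEG. Crowding can displace it, so give both numbers and call them apparent.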